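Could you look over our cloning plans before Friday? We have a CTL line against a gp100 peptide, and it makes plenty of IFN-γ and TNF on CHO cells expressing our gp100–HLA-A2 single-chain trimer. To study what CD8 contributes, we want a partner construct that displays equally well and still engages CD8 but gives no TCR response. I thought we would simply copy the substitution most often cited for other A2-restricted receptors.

I would build V152E first, counting from the mature heavy chain's first residue. You probably mean K66A, but that hotspot transfers unreliably between peptides, and a partly impaired ligand can still activate CTL. It may also reduce display, tether notwithstanding.

Put V152E in the gp100 trimer, transfect transiently, and coculture for about three hours. Proceed only if CD107a, IFN-γ and TNF all match untransfected background, then repeat with high-expressing stable clones matched to wild type. V152E has silenced unrelated receptors, but too few to guarantee yours.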